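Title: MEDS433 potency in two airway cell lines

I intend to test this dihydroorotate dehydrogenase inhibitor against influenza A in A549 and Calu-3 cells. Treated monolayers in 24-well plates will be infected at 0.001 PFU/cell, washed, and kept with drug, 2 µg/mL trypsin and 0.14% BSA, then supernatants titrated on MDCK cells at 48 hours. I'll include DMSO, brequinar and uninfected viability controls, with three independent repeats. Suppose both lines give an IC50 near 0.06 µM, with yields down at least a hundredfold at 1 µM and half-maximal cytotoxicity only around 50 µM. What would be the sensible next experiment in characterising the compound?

If these results eventually proved misleading despite clean controls, I would look first at the supernatant titration, since neither DMSO nor viability wells show whether that readout creates the effect. Drug carried onto the MDCK cells could suppress plaques. However, a hundredfold dilution takes 1 µM to 0.01 µM, below your IC50, and countable wells will often be more dilute still, with the inoculum then removed. That is very unlikely to produce a hundredfold loss. Yield also compounds inhibition over several cycles, so a single-cycle assay might give a higher IC50, but the loss of infectious progeny would still be real. With agreement between two lines and a selectivity index of roughly 800, I see little reason to expect the activity to vanish in another format.

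What your controls cannot establish is why the virus is inhibited. A similar response to brequinar makes pyrimidine depletion likely, but does not prove that MEDS433 acts that way in these cells.

The sensible next experiment is therefore metabolic rescue in the same yield assay. Hold MEDS433 at about 0.3 to 0.5 µM and titrate in uridine (roughly 1 to 500 µM), orotate or dihydroorotate (each roughly 0.1 to 1 mM), including supplement-only wells and brequinar. I expect uridine, through salvage, and orotate, the enzyme's product, to restore yield, while its substrate dihydroorotate should not. That pattern would place the block at dihydroorotate dehydrogenase, and the uridine series would show how much protection survives at plasma-like levels of a few micromolar.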